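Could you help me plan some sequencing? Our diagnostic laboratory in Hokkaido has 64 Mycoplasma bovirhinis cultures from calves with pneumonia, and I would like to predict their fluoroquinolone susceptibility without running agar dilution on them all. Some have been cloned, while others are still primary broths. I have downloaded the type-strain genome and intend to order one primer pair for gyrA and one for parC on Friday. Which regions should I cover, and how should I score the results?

Order three pairs. Most Japanese isolates can be expected to carry parC′, a divergent version of parC, usually in addition to the ordinary gene. The Ser80 change associated with low susceptibility is often in that version alone. Your two pairs would give convincing wild-type parC sequences while overlooking perhaps half of the mutants.

Start by collecting field-isolate genomes and querying them with the ParC protein in tblastn, set to genetic code 4. Separate out GyrA, then group the remaining hits. Proteins should be at least 95% identical within a type and about 76% identical between types. A few genomes without parC′ do not rule it out. In that case, sequence an isolate whose minimum inhibitory concentration (MIC) is high although its parC is wild type or will not amplify.

Next, design 450–550 bp products that include codons 70–90 of gyrA and codons 67–87 of each parC homolog, using Escherichia coli positions. The target region is conserved, so anchor the primers' 3′ ends where the flanks differ. Sequence both products from an isolate with both homologs to show that each pair is specific.

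Clone your primary broths before extracting DNA. Mixtures can combine mutations from different strains, and parC′ primers can also amplify M. verecundum. Then give every isolate all three reactions. With good controls, lacking one homolog is believable, but lacking both is an invalid result.

Score low susceptibility when GyrA Ser83 is substituted together with Ser80 in at least one homolog. Score higher susceptibility only when each homolog present is wild type. Send anything else, such as a GyrA Glu87 change paired with a Ser80 change, for an MIC.

Finally, run agar dilution on some predicted susceptible isolates and some with Ser80 changed solely in ParC′, whose role has not been functionally tested. Allow for slight overlap, and look for a missed copy behind any unexplained high MIC. Tell clinicians that these predictions concern MIC groups, without established clinical breakpoints.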